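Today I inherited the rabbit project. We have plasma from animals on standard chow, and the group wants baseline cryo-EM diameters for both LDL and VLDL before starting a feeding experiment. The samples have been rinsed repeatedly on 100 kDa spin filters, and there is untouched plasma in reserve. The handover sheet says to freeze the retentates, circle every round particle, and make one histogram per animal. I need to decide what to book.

What else will be in that ice? The filters will have kept immunoglobulins, fibrinogen and some albumin despite the rinses. All of it projects onto the same image as my particles. VLDL should stand out from that texture, but LDL will mostly be lost in it, so a histogram of everything I can circle would skew large.

Could I clean up on a 35 nm size exclusion column? That would give me clearer VLDL, but it would deplete the LDL along with the background. I therefore need two routes.

For VLDL, I'll pilot the retentates at 0.55 nm per pixel, −5 µm defocus and about 32 electrons/Å², with aligned movies. Thin vitreous ice with filled spheres of roughly 30–80 nm passes, however grainy. Anything at 18–25 nm stays labelled putative, and scarce vesicles won't worry me.

For LDL, I'll pilot density ultracentrifugation on the reserve plasma.

I'm extrapolating from qualitative evidence in healthy pooled plasma, so I'll also add equal amounts of purified LDL to buffer and to rabbit retentate and compare how much I can see.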